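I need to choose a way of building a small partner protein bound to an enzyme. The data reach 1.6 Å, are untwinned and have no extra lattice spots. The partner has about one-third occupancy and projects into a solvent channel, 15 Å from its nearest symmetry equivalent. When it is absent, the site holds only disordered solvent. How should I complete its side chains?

A whole chain at one-third occupancy reminds me of crystals where the map blends two competing placements. There a molecule and its symmetry mate claim the same volume, so side chains get assigned to the wrong one, and a temporary supercell is useful for separating them.

That confusion needs a second molecule in the same space. My nearest one is 15 Å away, and the alternative to the partner is featureless solvent. Its density will be weak, but it has only one possible owner.

I'll work in the measured cell, lower the contour to roughly a third of my usual level, and build the side chains that the density supports. Then I'll refine with a single group occupancy, validate normally and deposit.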